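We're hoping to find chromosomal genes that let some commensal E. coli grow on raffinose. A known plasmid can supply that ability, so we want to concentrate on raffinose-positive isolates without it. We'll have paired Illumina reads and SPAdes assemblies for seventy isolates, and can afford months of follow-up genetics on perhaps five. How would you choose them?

Most people would search the assemblies and shortlist the growers with no plasmid hit. However, SPAdes can omit an entire E. coli plasmid from both contigs and graph even when the reads support its reconstruction. Any grower affected would go straight onto your shortlist, and you could spend months seeking a chromosomal explanation for a plasmid trait.

Use that search to exclude clear carriers, and consider everything else unresolved. For those isolates, remove adapters, quality-trim at Phred 20 and run the read pairs through plasmidSPAdes with its defaults. This rescues roughly half of the omitted plasmids. Compare each bin of contigs with the known plasmid in QUAST, taking recall as aligned length over plasmid length and precision as aligned length over bin length. Exclude isolates whose harmonic mean is at least 0.95.

Failure to reconstruct does not clear a candidate, so map the survivors' reads to the plasmid and remove those with nearly complete coverage including its specific regions. Pick your five from growers with good chromosomal depth and no reads on those regions.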